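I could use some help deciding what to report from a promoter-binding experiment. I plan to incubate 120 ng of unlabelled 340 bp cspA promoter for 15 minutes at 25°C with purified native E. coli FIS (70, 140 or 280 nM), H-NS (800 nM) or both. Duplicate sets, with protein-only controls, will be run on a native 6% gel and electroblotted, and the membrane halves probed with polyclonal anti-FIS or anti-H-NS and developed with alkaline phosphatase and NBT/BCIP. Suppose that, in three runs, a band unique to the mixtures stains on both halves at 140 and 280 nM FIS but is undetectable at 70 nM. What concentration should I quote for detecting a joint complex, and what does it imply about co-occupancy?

The main question is whether two antibody signals at one position represent both proteins on the same DNA molecule. Separate FIS-DNA and H-NS-DNA complexes could migrate together, but each should then appear at that position in its own single-protein lane. A band found only in mixtures would require both to adopt a new, matching mobility, which is much less likely than a joint complex. Antibody cross-reaction or free protein is also a poor explanation, provided the single-protein lanes and DNA-free controls, including both proteins together, behave as expected.

The negative result at 70 nM needs more care. The 120 ng of promoter is about 0.53 pmol, or roughly 25 to 50 nM in an assumed 10 to 20 µl reaction. FIS at 70 nM thus supplies only a few molecules per fragment, spread over several possible sites. A joint complex could be present below the blot's detection limit, so its apparent absence establishes neither a binding threshold nor cooperativity.

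The figure to quote is 140 nM FIS, as the lowest tested concentration giving a detectable joint complex with 800 nM H-NS and 120 ng of promoter after 15 minutes at 25°C. The report should include the reaction volume, whether concentrations refer to monomers or dimers, and the lack of detection at 70 nM. The result supports simultaneous occupancy of the same 340 bp fragment by FIS and H-NS in vitro. It does not establish affinity, stoichiometry, direct contact or binding to the same site.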